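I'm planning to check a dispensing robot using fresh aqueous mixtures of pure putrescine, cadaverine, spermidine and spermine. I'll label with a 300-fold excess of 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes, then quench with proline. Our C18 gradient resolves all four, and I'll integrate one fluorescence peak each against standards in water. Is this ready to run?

Best answer: You are relying on a reactive step to give one product per compound. That can fail when a molecule has alternative ways to react, leaving part of its signal in peaks nobody counts.

With this label, histamine is the example. Even fully labelled, it can give three well-separated excimer peaks of the same doubly labelled mass, possibly in part through tautomerism of its imidazole ring. They must be located with histamine alone and summed, and one crowds cadaverine.

Your mixtures, though, are made entirely from four linear amines, each known to give a single peak under these conditions. Go ahead as written, exciting at 350 nm, detecting near 486 nm and integrating one peak per amine.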